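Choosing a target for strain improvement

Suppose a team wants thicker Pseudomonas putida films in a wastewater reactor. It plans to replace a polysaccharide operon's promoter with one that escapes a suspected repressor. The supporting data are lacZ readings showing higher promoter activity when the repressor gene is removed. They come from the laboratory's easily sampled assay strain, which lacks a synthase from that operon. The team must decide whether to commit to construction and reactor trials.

The design assumes that the promoter is repressed in cells that make the polymer, and this has not been measured. Losing a biosynthetic enzyme can change a promoter's response to a regulator. The reactor strain may therefore have almost no repression to escape.

Before committing, place the reporter in wild type, each single mutant and the double mutant. Grow them side by side under reactor-like biofilm conditions. Homogenize all the biomass and confirm that aliquots agree, normalizing every strain to lysate protein if aggregates remain. Express the repressor's effect in each background as a ratio and a difference, and compare the ratios through the interaction term of a two-way ANOVA on log activity.

Let the synthase-intact pair decide. Substantial repression there supports the design. An effect confined to the assay strain should be confirmed in rebuilt strains and described as background dependent, while other matrix components are examined as targets. Such interactions are sparsely documented, so their size and direction must be measured in each system.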